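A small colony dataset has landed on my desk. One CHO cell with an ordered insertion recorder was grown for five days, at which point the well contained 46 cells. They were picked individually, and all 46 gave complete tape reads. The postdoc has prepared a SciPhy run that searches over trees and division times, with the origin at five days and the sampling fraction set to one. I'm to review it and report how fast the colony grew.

Run it as configured, with the sampling fraction left at one. I would want to estimate that parameter if the sequenced cells were a small, filtered portion of a large harvest. In that setting, uneven recovery may make the counted fraction a poor description of the sample, and imposing it can bias growth. But this well held 46 cells and the alignment holds the same 46. Nothing was selected or filtered away, so one is simply the correct value. Freeing it would throw away information.

The postdoc is already inferring ancestry along with timing, so the tree setup needs no change either. I'll confirm that the file allows editing rates to differ among tapes and insertions to differ in probability, launch independent chains, and check that they converge.

My report will give birth minus death, r, with its credible interval, which I expect to be broad for so few cells. As usual, I'll see whether exp(5r) is compatible with 46 and whether ln(2)/r is a sensible CHO doubling time.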